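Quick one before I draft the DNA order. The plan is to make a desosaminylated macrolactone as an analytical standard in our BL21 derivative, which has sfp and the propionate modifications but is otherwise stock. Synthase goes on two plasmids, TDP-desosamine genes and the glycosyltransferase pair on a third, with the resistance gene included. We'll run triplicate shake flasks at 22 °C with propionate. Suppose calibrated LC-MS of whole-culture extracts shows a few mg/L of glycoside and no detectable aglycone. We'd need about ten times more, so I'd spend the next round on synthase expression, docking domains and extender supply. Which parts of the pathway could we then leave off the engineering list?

An absent intermediate usually places the bottleneck upstream. Aglycone could instead be hiding in the medium or ionizing poorly, but whole-culture extraction and calibration largely remove those explanations. Glycosylation would therefore appear to be keeping pace with the synthase.

Dropping the downstream steps requires something further, namely that they have spare capacity. A few mg/L is only around 5 to 10 µM of product, and complete conversion at that level looks the same whether the sugar pathway could deliver slightly more or a hundred times more. The host offers reason to suspect the lower end. Unlike a native macrolide producer, this strain must draw TDP-4-keto-6-deoxyglucose from a pool serving its own cell surface sugars, and its competing rhamnose and enterobacterial common antigen routes have not been engineered away. The transferase and its helper may also fold poorly in E. coli, even at 22 °C. Stronger expression of very large synthase proteins could further reduce their production.

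There is thus a substantial risk that a better synthase would yield mostly extra aglycone while glycoside levels off well short of the target. The position of that ceiling cannot be inferred from these flasks. Resistance is less worrying because its gene is already present, and the existing sfp should support tens of mg/L of polyketide.

Resistance and sfp can reasonably stay off the list, but TDP-desosamine supply and glycosyl transfer should remain alongside the synthase work. Before finalizing that round, feed the current strain aglycone at the tenfold target level, if any is obtainable. Nearly complete conversion would justify deferring the sugar work. Otherwise, the order should include increased TDP-sugar precursor supply and the means to remove competing branches.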